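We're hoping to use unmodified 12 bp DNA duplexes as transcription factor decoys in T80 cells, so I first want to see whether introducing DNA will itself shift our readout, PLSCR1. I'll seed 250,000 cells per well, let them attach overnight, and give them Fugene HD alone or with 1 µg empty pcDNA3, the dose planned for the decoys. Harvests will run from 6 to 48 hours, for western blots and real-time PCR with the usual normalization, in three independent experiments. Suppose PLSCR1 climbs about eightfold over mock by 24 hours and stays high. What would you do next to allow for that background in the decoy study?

At face value, transfected DNA induces PLSCR1 eightfold, so you'd expect that background under your decoys too. But that requires the cells to sense both DNAs alike. PLSCR1 is interferon-stimulated, and the likely route here is cGAS and STING, which depends strongly on length. At about 5.4 kb, pcDNA3 is an excellent ligand. cGAS generally needs roughly 45 bp or more to signal well in human cells, so a plain 12 bp duplex should do very little, even at the same mass. Such short, unmodified duplexes also degrade quickly. Correcting for the plasmid's effect could therefore make an inactive decoy look strongly inhibitory.

I'd next repeat the time course with Fugene alone, 1 µg of a scrambled 12-mer, and a binding-site mutant with the same ends and similar GC content, keeping pcDNA3 as a positive control for DNA sensing. I expect the short controls to sit near mock. The eightfold rise is most likely a response to long DNA, and the matched 12-mers are the baseline for your decoys.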